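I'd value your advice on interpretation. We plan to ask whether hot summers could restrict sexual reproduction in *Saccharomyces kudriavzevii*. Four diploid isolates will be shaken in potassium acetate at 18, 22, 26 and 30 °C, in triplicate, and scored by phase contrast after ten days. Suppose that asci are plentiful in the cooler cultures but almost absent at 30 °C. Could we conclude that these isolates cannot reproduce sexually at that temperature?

Your conclusion would turn a failure under one procedure into a boundary for the organism. But the point at which a process gives out can belong partly to the procedure, and replication won't reveal this, since every replicate shares it. All your cultures would be in shaken liquid. If that is an unfavourable way to sporulate in the heat, you would put the boundary too low and exaggerate the threat from summer.

There is a concrete reason to suspect this. In *S. cerevisiae* SK1 at 37 °C, and in *S. uvarum* at 30 °C, sporulation can almost vanish in liquid while most cells form asci on plates. The upper limit therefore depends on the culture method. This is unexplained and rests on few strains, so yours may behave differently.

Add plates across your temperature series. For three colonies per isolate, concentrate a 5 mL YPD overnight culture into 450 µL water and spread 150 µL per acetate sporulation plate, scaling up as needed. At ten days, count at least 200 cells twice, noting tetrads separately. Abundant tetrads at 30 °C would refute the proposed limit. If plates fail as well, report that these isolates scarcely sporulate at 30 °C by either method.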